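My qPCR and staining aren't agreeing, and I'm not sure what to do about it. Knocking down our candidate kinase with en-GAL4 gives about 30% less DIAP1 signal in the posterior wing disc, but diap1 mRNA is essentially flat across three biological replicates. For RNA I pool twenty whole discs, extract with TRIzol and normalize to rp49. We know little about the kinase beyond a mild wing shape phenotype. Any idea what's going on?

Most likely the two results agree, and your qPCR just can't see the change. The posterior compartment is at most half the disc, so a 30% drop there becomes 15% or less overall. That's about 0.2 cycles, well within the noise of three replicates.

The quickest informative test is to cross in diap1-lacZ or diap1-GFP and co-stain for DIAP1. Compare posterior to anterior ratios in about 15 discs against en-GAL4 with a control RNAi, since the compartments needn't start out equal. If the reporter drops too, the effect is transcriptional, and ex-lacZ will help tell you whether Yorkie is involved. Reporter protein lingers, so use diap1 HCR or smFISH if the result is borderline. For qPCR, switch to a disc-wide driver, add a second reference gene and measure the kinase knockdown too.

If posterior transcription really is unchanged, the next candidate is protein turnover, as DIAP1 is short-lived and is degraded in response to Reaper and Hid. Stain for cleaved Dcp-1 and check a hid reporter. Reduced translation would also lower DIAP1 early, which OPP labeling can test.

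While imaging, check that DAPI doesn't dip posteriorly too, since a thinner or folded epithelium can mimic a modest loss. Before building on the result, reproduce it with a second, nonoverlapping RNAi.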